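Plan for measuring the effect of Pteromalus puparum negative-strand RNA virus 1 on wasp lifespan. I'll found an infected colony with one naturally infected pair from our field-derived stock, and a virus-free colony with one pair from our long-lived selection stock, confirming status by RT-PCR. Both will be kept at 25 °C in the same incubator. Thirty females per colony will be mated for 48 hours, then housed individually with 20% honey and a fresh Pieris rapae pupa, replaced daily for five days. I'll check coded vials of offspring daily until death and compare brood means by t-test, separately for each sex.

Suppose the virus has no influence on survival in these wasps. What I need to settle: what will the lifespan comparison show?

Your colonies will differ in ancestry as well as infection. The virus-free pair comes from a stock selected for long life, so its descendants should inherit that advantage. Single-pair founding adds chance genetic differences and inbreeding, which could alter the gap, but would have to be large and in the opposite direction to cancel a successful selection response.

The shared incubator and coded vials don't remove this difference. Thirty mothers per colony simply measure the same two families more precisely, so even a modest inherited gap could give a convincing t-test.

With no viral effect, you should therefore still expect the virus-free offspring to live longer, probably in both sexes, although the size may differ between males and females. It will look as though the virus shortens life, when the cause is genetic background.

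To isolate the virus, found several infected and uninfected lines from the same stock and treat line as the replicate. Better still, introduce the virus into part of one uninfected stock by injection, with sham-injected controls, or by repeated backcrossing of infected females to that stock's males. Confirm transmission by RT-PCR before comparing lifespans.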